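Sequence typing is meant to tell you whether the bacterium recovered from a mouse is the one you put in. For Staphylococcus aureus, it reads just seven conserved genes, and mice can arrive carrying a different strain that matches at all seven. You may then record colonisation in animals where your strain never took hold.

More generally, a test that distinguishes the candidates you know about may also accept local inhabitants that you never considered. Keep that in mind for this plan.

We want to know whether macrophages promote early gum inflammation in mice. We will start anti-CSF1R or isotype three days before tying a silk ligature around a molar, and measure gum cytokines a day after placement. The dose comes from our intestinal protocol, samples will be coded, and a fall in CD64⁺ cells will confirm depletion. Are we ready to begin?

Macrophages correspond to the strain we think we're following, and CSF1R and CD64 to its sequence type. Who else lives in the gum? Its epithelium contains Langerin⁺ cells. If they answer to both markers, we would remove them, record macrophage depletion, and exaggerate what macrophages do. Better typing rescues the bacterial count, but cannot restore deleted cells, so our check must come first.

Next door, in the acutely Candida-infected tongue, four days of blockade takes out CD64-high Langerin⁺ dendritic cells while Langerin⁻ macrophage-like numbers hardly change. We don't know why, or whether ligated gum behaves alike.

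So run a pilot with antibody and isotype, with and without ligatures. Obtain absolute counts of CD11c⁺MHCII⁺ subsets defined by Langerin and CD11b, distinguish recruits with Ly6C and CCR2, and stain epithelial sheets for Langerin. If Langerin⁺ cells are lost, this treatment alone cannot assign the cytokine response to macrophages.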